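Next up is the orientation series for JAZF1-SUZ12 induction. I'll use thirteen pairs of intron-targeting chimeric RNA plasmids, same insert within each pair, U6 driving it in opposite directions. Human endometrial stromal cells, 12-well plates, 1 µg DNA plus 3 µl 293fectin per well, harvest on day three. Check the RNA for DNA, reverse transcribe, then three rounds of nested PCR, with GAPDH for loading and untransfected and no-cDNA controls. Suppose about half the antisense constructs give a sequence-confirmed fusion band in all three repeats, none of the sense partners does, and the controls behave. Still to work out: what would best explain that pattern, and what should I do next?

U6 expression was developed for short RNAs lacking runs of four or more thymidines, which can terminate polymerase III. Intronic inserts may contain such runs, and reversing an insert changes them, so partners could yield unequal amounts of RNA. To explain this pattern, however, poor expression would have to affect the sense partner of all six or seven active constructs. That is less likely than a true strand preference, especially with so sensitive a readout, and can be checked by inspecting the sequences and measuring full-length transcripts.

Three nested rounds also invite artefacts, but contamination should not repeatedly follow orientation, and intronic inserts cannot themselves template a spliced exon–exon junction.

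The best explanation is that antisense RNA pairs with both loci and brings them together, with success depending on the target site. Sense RNA may fail because its partner, the template strand, is repeatedly traversed by polymerase II. However, antisense RNA could also bridge the two pre-mRNAs and promote trans-splicing, giving the same band without rearrangement.

The next experiment should therefore be long-range nested PCR on genomic DNA, using primers outside the inserts and plasmid-spiked untransfected DNA as a control. Sequenced intronic breakpoints would support true gene fusion, after which transient polymerase II inhibition could test whether sense constructs become active.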